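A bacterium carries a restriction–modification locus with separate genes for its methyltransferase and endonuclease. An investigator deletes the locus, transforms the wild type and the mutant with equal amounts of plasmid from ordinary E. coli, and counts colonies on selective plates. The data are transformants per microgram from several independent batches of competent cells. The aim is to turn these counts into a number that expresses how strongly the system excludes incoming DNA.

Measure restriction against a mutant that lacks only endonuclease activity. The reason follows from how colonies arise.

In a simple model, efficiency is E = U × R × S. Here U covers uptake and establishment, R is the fraction of plasmid escaping the system, and S is the fraction escaping other nucleases. We want 1/R.

Deleting the locus sets R to one, but it also removes methylation, which can alter gene expression. The other terms become U′ and S′, giving:

E(deletion)/E(wild type) = (1/R) × (U′/U) × (S′/S).

If a silenced methylation-dependent nuclease is released, it can attack Dcm-marked plasmid, and S′ collapses. When S′/S is near R, the ratio is near one however strong restriction is. Sequencing and growth can both look normal. How often this occurs is unknown, so test for it.

1. Inactivate the endonuclease alone. Methylation persists, so U and S should cancel, leaving E(endonuclease mutant)/E(wild type) = 1/R.

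2. Transform all three strains with the same plasmid prepared from E. coli, the wild type and the deletion.

3. Calculate 1/R using plasmid with unprotected sites. Find the interval for the difference in mean log efficiency and back-transform it. Protected, wild-type-derived plasmid should give about one.

4. Compare sources within the deletion, which holds U′ fixed. A strong preference for its own plasmid over wild-type-derived plasmid implicates S′. If passage through E. coli erases the advantage, the cause is modification rather than mutation.

5. Express the methyltransferase in the deletion while growing competent cells, alongside an empty-vector control. Renewed repression predicts a gain for methylated plasmid only.

6. If these tests are positive, compare transcriptomes under those conditions to find upregulated nucleases. Deleting the candidate should remove the source effect. A promoter reporter with and without the methylation site tests direct repression.

Restriction is weak only if 1/R lies tightly around one. If both mutants behave alike across sources, the original comparison was adequate.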